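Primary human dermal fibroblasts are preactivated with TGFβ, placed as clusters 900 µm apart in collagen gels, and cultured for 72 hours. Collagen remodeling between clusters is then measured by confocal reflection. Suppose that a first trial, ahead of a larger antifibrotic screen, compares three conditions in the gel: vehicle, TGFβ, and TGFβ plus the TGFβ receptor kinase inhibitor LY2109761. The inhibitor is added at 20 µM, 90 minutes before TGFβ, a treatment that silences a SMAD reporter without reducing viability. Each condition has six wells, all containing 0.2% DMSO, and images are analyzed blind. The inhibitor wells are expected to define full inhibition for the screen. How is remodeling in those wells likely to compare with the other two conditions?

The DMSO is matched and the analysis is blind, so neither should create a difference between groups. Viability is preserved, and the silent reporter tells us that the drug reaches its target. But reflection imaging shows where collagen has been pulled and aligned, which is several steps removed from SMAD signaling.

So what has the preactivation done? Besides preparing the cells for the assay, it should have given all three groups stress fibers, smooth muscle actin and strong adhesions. Having that machinery doesn't settle how hard the cells use it, which depends on the signals they receive in the gel. We should therefore ask whether the inhibitor could be one of those signals. Reaching its target doesn't mean it reaches only its target, especially at 20 µM. Pathways such as ERK and Rho can regulate contraction without lighting a SMAD reporter or harming the cells, and a side effect could move them either way.

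Logic won't choose between those directions, so here I have to lean on what has been observed experimentally with the drug. At a few micromolar it generally blocks remodeling, but by 20 µM it tends to activate MEK–ERK and provoke remodeling even when no TGFβ is added. How it does so hasn't been established. Cells left in vehicle, although preactivated, usually align relatively little collagen.

I'd therefore expect strong bands in the inhibitor wells, comparable to TGFβ alone and much stronger than vehicle. This behavior has been characterized in few settings, so I'd confirm it with a set of wells given the drug alone. For the screen's reference I'd move to about 2 µM, once the trial shows that this dose actually suppresses remodeling.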